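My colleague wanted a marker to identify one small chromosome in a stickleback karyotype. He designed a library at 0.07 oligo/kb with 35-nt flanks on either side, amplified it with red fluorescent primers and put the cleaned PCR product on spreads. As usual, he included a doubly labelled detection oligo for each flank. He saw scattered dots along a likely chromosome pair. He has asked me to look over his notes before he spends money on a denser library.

The telling detail is that the probe went into the mix as double-stranded DNA. After denaturation, both strands find the chromosome. One displays flanks A and B, while the other displays their reverse complements. He has supplied partners for only two of four sites.

Counting the primer dye, a strand holds at most 1 + 2 × (flanks occupied) fluorophores. His scheme averages three at best, against five with full coverage, giving up a theoretical 40% of the signal. Adding complementary secondaries looks wrong because they can pair with one another, but that pairing does not wipe out the benefit. I recommend the following before any redesign.

1. Take each flank sequence and remove the 2 nt adjoining the genomic segment to make space for the dye.
2. Obtain both 33-mers and both reverse complements, with the primers' fluorophore on each end. This is the change that matters most.
3. Combine all four in a 10 µM working solution.
4. Amplify the library with labelled 20-nt flank primers and column-purify it. Making single strands with exonuclease is unlikely to add brightness.
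5. Put about 1 µL of probe and 1 µL of secondary solution into standard formamide, SSC and dextran sulfate mix, totalling 18–20 µL.
6. Denature the whole mixture, apply it to the denatured slide and incubate overnight at 37°C. Wash as normal, with no second hybridization.

Direct support comes only from limited work in cucumber, so he must check the approach on fish spreads. He should photograph slides with zero, two and four secondaries at the same exposure and look for intensity rising in that order. The arm with the fewest oligos is the best test of coverage, and amounts should be titrated against background. Gaps over repeats that the library omits will remain however well the rest is labelled.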